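The logrank test is meant to tell whether one group outlives another. Yet it can overlook a real benefit of diet in nematode worms raised at 25°C. Food chiefly affects deaths among young adults, and the test tallies these together with later deaths, when the advantage has faded or reversed.

Pharmacologists meet a related difficulty when they gauge a receptor's activity by the cellular messenger cAMP. Some receptors stimulate and inhibit its production at once, and appear silent until one pathway is disabled. In each field, a single figure pulls a strong effect toward zero by mixing it with contributions that behave differently.

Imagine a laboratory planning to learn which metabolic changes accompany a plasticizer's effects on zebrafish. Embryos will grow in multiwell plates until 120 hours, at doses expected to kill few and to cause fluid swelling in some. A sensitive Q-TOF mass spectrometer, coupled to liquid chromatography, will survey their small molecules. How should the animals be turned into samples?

With creatures so tiny, it is tempting to grind dozens together, which again makes one figure out of differing responses. Swollen larvae can be metabolically distinct while their normal-looking siblings resemble untreated fish. Those siblings would weaken the signal much as old worms do, making severe disruption in a minority look like a minor shift in everyone. Survival records can be reanalyzed by age, but larvae have to be kept apart from the start.

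Fortunately, a single larva can provide as many chemical signals passing quality filters as ten. Experience varies between laboratories, so begin by comparing tubes of one, two and ten, checking both the counts and any essential metabolites. Unless singles clearly fall short, score and freeze each survivor separately, freeze-dry it, and mill it in 500 µL of 80% isopropanol. Analyze 8–12 per condition, covering normal and abnormal animals, and reserve pooling for a quality-control reference diluted to one larva's worth.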